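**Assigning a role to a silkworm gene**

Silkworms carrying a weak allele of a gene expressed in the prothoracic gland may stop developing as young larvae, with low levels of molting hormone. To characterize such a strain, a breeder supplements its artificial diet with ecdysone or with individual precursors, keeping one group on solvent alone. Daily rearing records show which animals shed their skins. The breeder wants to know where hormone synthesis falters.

Score each larva's furthest instar, and choose an endpoint beyond the first extra molt that ecdysone reliably supports. Surplus sterol can drive a generally feeble pathway through one molt, so outperforming solvent there locates nothing. At the later endpoint, divide each precursor's gain over solvent by ecdysone's gain. Look for complete development on cholesterol (supply), an abrupt rise between neighboring compounds (the last limiting reaction), or steady improvement along the pathway (many weakened reactions). This reasoning comes from a few fly knockdowns, so check it against enzyme expression in dissected silkworm glands.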